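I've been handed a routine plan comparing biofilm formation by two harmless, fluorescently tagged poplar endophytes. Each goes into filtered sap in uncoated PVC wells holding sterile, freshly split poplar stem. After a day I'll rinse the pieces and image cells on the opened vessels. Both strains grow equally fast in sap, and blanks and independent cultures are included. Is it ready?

Unequal growth would be the usual objection, but these two keep pace.

Natural fluid in a plastic container makes me pause, because attachment can be underestimated when cells lack their accustomed footing. Xylem bacteria in sap can leave bare PVC nearly clean, probably because it offers no cellulose-rich wall. For that to distort my result, though, the wall would have to be missing from the surface I score. I'm scoring actual vessel walls, and the PVC merely holds the liquid. A coating that imitates them would have nothing to replace.

I'll run it as written, rinse all pieces alike, image at least ten fields per condition, and compare vessel coverage between the strains.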